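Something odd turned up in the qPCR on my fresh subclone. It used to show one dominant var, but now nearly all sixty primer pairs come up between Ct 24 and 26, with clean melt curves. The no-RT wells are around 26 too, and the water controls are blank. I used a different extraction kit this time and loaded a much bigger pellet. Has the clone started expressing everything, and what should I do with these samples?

Almost certainly not. This is genomic DNA carryover: your no-RT wells come up within two cycles of the samples, and each var is present at about one copy per genome, giving a flat profile with clean melts. The bigger pellet probably overloaded the column or DNase step, or the new kit lacks one.

Don't interpret this run or subtract the background, but the RNA may be salvageable:

- Treat it in solution with TURBO DNase or similar for 30 minutes at 37°C, at no more than 200 ng/µl, then clean it up.
- Before making cDNA, test it without RT using a housekeeping pair such as seryl-tRNA synthetase. You want no signal or a Ct above about 35, so repeat the digestion if needed.
- Make fresh cDNA and run just the formerly dominant var, a few others and the housekeeping gene. Go to the full panel once expressed genes are at least five, ideally ten, cycles ahead of no-RT.

A dominant transcript would normally show above this background, so the RNA may also be poor or from the wrong stage. If housekeeping stays weak, check RNA integrity and the RT reaction. If only var is weak, suspect parasites that were too mature.

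Failing that, harvest rings at about 10 to 18 hours and use your old kit and pellet size. Freeze a spare pellet in TRIzol, and cryopreserve the subclone now, before it drifts.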